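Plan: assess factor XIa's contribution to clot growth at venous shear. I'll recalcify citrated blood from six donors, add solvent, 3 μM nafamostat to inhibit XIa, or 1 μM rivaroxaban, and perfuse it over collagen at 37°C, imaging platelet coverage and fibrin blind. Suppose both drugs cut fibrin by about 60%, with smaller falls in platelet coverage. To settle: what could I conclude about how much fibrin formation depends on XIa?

I need the nafamostat arm to remove XIa activity while leaving the rest of coagulation working, so selectivity is my first concern. Nafamostat is a broad inhibitor of trypsin-like serine proteases. It inhibits XIIa, kallikrein and plasmin at submicromolar concentrations, and also acts on thrombin, Xa and tissue factor-VIIa with varying potency. At 3 μM, I would expect substantial inhibition beyond XIa. Blocking XIIa would largely affect the same pathway, but even partial inhibition of Xa or thrombin could account for much of a 60% fall in fibrin. Plasmin inhibition would pull the other way, though probably only slightly in a short perfusion.

Does the match with rivaroxaban help? It shows that fibrin deposition responds to Xa inhibition, but drugs acting at different steps can give the same reduction. The smaller fall in platelet coverage doesn't discriminate either, because adhesion to collagen needs little thrombin.

I also can't treat 60% as an upper limit. Nafamostat is hydrolysed in blood, so XIa blockade may be incomplete. With collagen and no added tissue factor, clotting relies heavily on contact activation, so the true XIa dependence in this chamber could be higher.

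I could conclude that nafamostat and rivaroxaban each reduce fibrin by about 60% under these conditions, but I couldn't assign any particular fraction to XIa. To measure that, I would replace nafamostat with a selective inhibitor such as milvexian or asundexian, or a blocking antibody, titrated to a plateau. I would also include collagen with tissue factor to see how much the dependence varies with the trigger.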